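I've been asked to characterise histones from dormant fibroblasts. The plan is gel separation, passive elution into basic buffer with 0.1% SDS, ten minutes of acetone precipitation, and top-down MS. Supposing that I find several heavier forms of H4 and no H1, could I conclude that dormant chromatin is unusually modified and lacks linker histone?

I'd be attributing to cells something measured after chemical handling. Preparations can add groups of their own, shifting signal from the original into new species. Proteins made in red cell precursor lysate, for instance, can pick up phosphates from it before the experiment starts.

My equivalent is acetone in base, which probably forms condensation products that react with histones. It gives +98 Da satellites, and it can also leave H1 undetectable, so neither conclusion would stand.

Keeping the step short or cold won't reliably protect me. I'll precipitate with about 25% trichloroacetic acid for 30 minutes on ice, reserving cold acetone for washing the acidified pellet. Before interpreting any absence, I'll process a five-histone standard, which should keep its H1 and gain no satellites.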